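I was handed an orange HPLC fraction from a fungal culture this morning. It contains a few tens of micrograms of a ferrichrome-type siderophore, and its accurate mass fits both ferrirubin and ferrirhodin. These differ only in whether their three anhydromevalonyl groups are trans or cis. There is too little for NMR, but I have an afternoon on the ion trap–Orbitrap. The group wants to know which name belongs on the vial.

My first impulse is to fragment the compound as it stands, but the two iron complexes give similar spectra. The free ligands break by different routes, so removing the iron is the step that matters most. It should also spare me chemical degradation.

I will heat an aqueous portion with excess 8-hydroxyquinoline at 60 °C for 30 minutes, holding the rest back because this is a milligram-scale recipe. After five chloroform extractions, I will desalt the aqueous phase on C18.

On infusion in positive electrospray, the mass should be 52.91 Da lower. I need to isolate [M+H]⁺ at m/z 958.47, avoiding metal adducts, and fragment it in the trap at about 35% normalized collision energy. Then I will vary the energy to see that the pattern holds.

The trans ligand expels an internal hydroxyornithine residue (130.074 Da) while keeping all three acyl groups, giving a strong peak at 828.399. Its spectrum should be rich, with acylhydroxyornithine loss at 716.35 and weaker losses involving serine at 759.39 and 629.31. The cis ligand mainly sheds acyl groups of 112.052 Da each, leaving a sparse series at 846.42, 734.37 and 622.32.

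I must be careful with 828, since cis gives a little acyl-plus-water loss at 828.410. I will measure it at a resolving power near 100,000 and subtract the fragment from the precursor to reduce calibration error. If the residue loss makes anyone suspect ester linkages, survival for an hour at pH 12 would argue against them.

The label will read ferrirubin for trans or ferrirhodin for cis, with "assigned by MS/MS" beside it. The rule rests on few compounds, has no known mechanism, and is untested for mixed geometry or other families. An intermediate pattern means I need standards.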